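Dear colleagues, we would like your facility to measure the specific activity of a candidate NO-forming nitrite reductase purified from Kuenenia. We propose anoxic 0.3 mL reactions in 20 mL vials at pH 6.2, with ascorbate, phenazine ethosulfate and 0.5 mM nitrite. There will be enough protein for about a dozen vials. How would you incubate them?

Whenever a product has to leave the liquid, we must decide whether to agitate. Doing so pays if escape limits the rate, but it also changes the protein's surroundings, so the net effect needs measuring.

In Kuenenia extracts, headspace helps, probably by removing NO, whereas shaking has been seen to lower activity. That finding is unexplained and lightly supported. Your purified enzyme might likewise look too slow if shaken, although a much faster reaction could benefit.

We would therefore begin with three standing and three shaken vials, each set with its own enzyme-free blanks, all dark at 30 °C and with identical headspace. We would dilute the enzyme to aim for about 1 µM nitrite per minute and compare corrected slopes over two to four hours. The remaining assays will be static unless that comparison shows shaking to be better.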